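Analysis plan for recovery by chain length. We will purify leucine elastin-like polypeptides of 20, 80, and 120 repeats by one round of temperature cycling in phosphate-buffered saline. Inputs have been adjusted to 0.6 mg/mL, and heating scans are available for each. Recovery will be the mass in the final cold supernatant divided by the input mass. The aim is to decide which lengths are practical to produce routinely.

Bath sonicate the resuspended 20-repeat pellet on ice before the cold spin, starting with 30 minutes, and minimize its time above the transition temperature. Above roughly 0.4 mg/mL especially, this chain can remain aggregated at temperatures where longer ones dissolve, so cold mixing alone could understate its attainable recovery.

This behavior has not appeared consistently across laboratories. We will therefore first spin aliquots with and without sonication and inspect their pellets and supernatants by gel. Where product remains insoluble, we will add cold buffer and sonicate again before calculating recovery.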